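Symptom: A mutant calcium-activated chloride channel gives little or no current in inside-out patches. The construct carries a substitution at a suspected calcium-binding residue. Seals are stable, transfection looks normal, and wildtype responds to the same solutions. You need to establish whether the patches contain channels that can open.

The usual remedy is to raise calcium or switch to strontium, but both rely on the oxygen ligands that the mutation may have removed. Functional channels can therefore remain silent at 10 mM.

Look for the activator whose potency changes least across mutants, even if it performs poorly on wildtype. In mouse TMEM16A, cadmium is some three orders of magnitude weaker than calcium, yet at millimolar levels it activates single mutants that both other ions fail to open. A cysteine substitution is unnecessary.

After the calcium series, hold at +60 mV and perfuse 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2. Keep chelators out, and do not rely on micromolar doses. Make sure the response disappears on washing and does not occur in untransfected membrane.

Current in cadmium alone indicates surface channels with faulty calcium activation, though it may be submaximal. Continued silence leaves the question open. For other channels or combined mutations, test several chemically distinct ions first, because cadmium blocks some channels.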